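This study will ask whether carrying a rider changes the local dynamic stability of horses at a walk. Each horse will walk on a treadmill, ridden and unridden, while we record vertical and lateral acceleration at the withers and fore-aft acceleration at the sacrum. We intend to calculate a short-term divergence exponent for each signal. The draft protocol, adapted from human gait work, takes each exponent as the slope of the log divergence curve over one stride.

The fitting window will be chosen after a pilot inspection. In healthy people on a force-plate treadmill, the rapid rise lasts about 0.5–0.75 stride for vertical force, 1.5–2 strides for side-to-side centre of pressure and longer for the fore-aft direction. One stride thus samples different parts of those curves. If drift along the belt is what prolongs the fore-aft rise, horses could show something similar, but their timings must come from their own data.

For four horses in both conditions, we will plot each curve until it levels off. We will overlay step and stride fits, plus a fit spanning 10–90% of the rise. Our provisional definition uses the first crossings of y0 + 0.1(ymax − y0) and y0 + 0.9(ymax − y0), where y0 is the starting value and ymax the maximum. We will report this definition and the curve length.

One stride will be retained only if it stays inside every rapid rise and modest changes in length barely affect the slopes. Otherwise we will use the 10–90% fit, which may be no more reliable, and report the rider effect under both fits.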